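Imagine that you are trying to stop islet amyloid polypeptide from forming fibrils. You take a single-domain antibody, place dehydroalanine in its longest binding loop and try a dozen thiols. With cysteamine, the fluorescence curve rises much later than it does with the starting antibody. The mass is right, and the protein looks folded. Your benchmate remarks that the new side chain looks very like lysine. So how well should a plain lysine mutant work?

Expect to lose the improvement, and possibly some starting activity too. Your chemistry scrambled the alpha carbon into D and L, while cells give you only L. Perhaps D does the work, or perhaps the loop shifted during the reactions. We don't know, and we have too little evidence to say how common this is. So run four dilution curves together: starting antibody, adduct, lysine mutant and chemically treated lysine mutant. Until the mutant matches the adduct in both potency and mechanism, keep making your inhibitor chemically.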